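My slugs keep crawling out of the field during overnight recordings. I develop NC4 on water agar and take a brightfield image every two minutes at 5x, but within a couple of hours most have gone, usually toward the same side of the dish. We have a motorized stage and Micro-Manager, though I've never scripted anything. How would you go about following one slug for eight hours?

I'd record a grid of overlapping fields and stitch them afterward, which needs no scripting. First, though, block stray light. Slugs are strongly phototactic, so yours are probably heading for a window or monitor. Cover the microscope with a blackout box and shutter the lamp between frames. If they still favor one side, look for a heat source or draft, since they also follow tiny temperature gradients.

Even in darkness they travel roughly 1 to 2 mm per hour, so allow for 8 to 16 mm of movement.

1. Plate sparsely so tracks rarely cross, on level agar at about 22°C. Keep the dish humid, and invert it if the lid fogs and your working distance allows.
2. Unless you're studying spontaneous turning, steer the slugs with a dim white LED behind a pinhole at agar level.
3. Use a 2x or 2.5x objective if you only need position and shape, and check that its pixel size is calibrated.
4. In Multi-Dimensional Acquisition, enable multiple positions, open the position list and choose Create Grid. Cover about 20 by 8 mm with 15% overlap, with your slug at the end farthest from the LED. That is about 40 tiles with a 2.5 mm field. Unsteered slugs need a larger square and low magnification.
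5. Check focus at the corners, then set 241 time points at two minute intervals, saving to disk. Time one pass to make sure it fits.
6. Stitch with Fiji's Grid/Collection plugin using the known tile positions, since bare agar aligns poorly, and follow the tip with Manual Tracking.

Try a half hour run before leaving it overnight, and stitch that to catch flipped stage axes or focus drift. Start with a few young slugs in the grid, as some may stop and fruit.

If you later need higher magnification, a script that recenters the stage on the slug after each frame is worthwhile, though it can lose track when slugs touch.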